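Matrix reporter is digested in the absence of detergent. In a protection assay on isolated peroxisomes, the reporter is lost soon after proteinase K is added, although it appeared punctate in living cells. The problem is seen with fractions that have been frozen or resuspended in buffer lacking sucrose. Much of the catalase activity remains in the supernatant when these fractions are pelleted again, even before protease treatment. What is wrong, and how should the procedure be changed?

The peroxisomes are broken before the protease goes in. Freezing and osmotic shock rupture their fragile membrane, and the soluble catalase shows that matrix contents have already escaped. The digestion therefore says nothing against correct targeting.

- Use fresh fractions on the day of isolation, kept on ice. Freeze samples only after the assay is stopped.
- Keep osmotic support in every buffer, typically 0.25 M sucrose for mammalian material and more for plants or yeast. Dilute dense gradient fractions slowly.
- Homogenise gently, minimise pelleting and resuspend with a cut tip. If purified fractions stay leaky, use the postnuclear supernatant.
- Check integrity first by repelleting an aliquot, aiming for roughly 80% or more of the catalase in the pellet.
- Compare no protease, protease alone and protease plus 0.5% Triton X-100. Start near 50 µg/ml proteinase K for 15 to 30 minutes on ice. Stop with 2 mM fresh PMSF, then TCA precipitate, because proteinase K remains active in SDS.

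A matrix reporter should now survive unless detergent is present. Blot an endogenous matrix protein such as thiolase alongside it, since catalase and folded GFP can resist digestion even when exposed. If that control is protected but the reporter is still lost, the puncta probably represent reporter on the outer surface or in aggregates.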